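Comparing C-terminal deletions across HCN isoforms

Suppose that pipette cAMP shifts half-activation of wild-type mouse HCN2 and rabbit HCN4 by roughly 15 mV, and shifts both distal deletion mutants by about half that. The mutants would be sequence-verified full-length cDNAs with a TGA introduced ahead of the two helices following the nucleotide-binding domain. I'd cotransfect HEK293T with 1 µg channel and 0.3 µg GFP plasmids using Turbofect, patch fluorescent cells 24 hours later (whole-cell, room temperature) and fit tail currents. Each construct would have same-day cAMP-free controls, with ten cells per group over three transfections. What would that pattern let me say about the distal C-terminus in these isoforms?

Because the downstream coding sequence remains, I first wonder whether TGA readthrough could restore the helices and explain the residual response. Basal readthrough is roughly a percent or less, occasionally a few percent. At 1%, only about 4% of tetramers would contain a full-length subunit, far too few to produce half the wild-type shift.

Could anything here raise that rate? G418 would, but this transient transfection involves no selection, and any routine streptomycin acts poorly on cytosolic ribosomes. Turbofect and GFP can stress cells or reduce channel expression, but neither should appreciably suppress termination. Whole-cell dialysis and room temperature affect gating, but the cAMP-free controls share both, and matching by construct accounts for any baseline shift caused by truncation.

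I would therefore conclude that the distal region containing these helices is needed for the full response at this cAMP concentration in both mouse HCN2 and rabbit HCN4, while the remaining 7 to 8 mV shows that binding and coupling survive without it. One concentration cannot tell me whether sensitivity or maximal effect fell. For that I would run a concentration series, where recovery of the full 15 mV at higher cAMP would indicate reduced apparent affinity.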